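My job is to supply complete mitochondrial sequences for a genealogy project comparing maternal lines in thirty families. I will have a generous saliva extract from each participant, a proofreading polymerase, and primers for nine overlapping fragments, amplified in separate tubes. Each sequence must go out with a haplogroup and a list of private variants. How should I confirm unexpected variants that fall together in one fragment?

I will be treating separately processed parts as though they had one origin. When such parts conflict, it is tempting to let the majority judge, yet one mistaken tube can feed many reactions. Agreement among them doesn't establish whose they are.

Since mtDNA doesn't recombine, a cluster confined to one fragment suggests a mix-up. That fragment is usually the stray, but it could be my participant's only contribution. Confirming it alone would then attach a family to a stranger's maternal line.

A reproducible odd fragment therefore won't clear a genome. I will re-amplify both sides from the original extract. With this much DNA, I can read the entire odd fragment, overlaps included, and lineage-distinguishing sites in all eight others. If the majority changes, I resequence everything. Variants count as private only once both sides reproduce and fit one lineage.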